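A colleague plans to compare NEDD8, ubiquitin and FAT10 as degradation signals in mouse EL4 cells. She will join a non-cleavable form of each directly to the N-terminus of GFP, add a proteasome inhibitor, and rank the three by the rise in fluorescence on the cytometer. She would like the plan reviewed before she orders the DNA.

In EL4 cells, directly fused NEDD8-GFP is dim for the protein present, yielding roughly a fifth of the expected fluorescence gain. NEDD8 could therefore rank last despite driving rapid degradation. Inserting the spacer SIINFEKL preserves fast turnover and greatly improves the response to the ubiquitination inhibitor MLN7243, although that benefit isn't established for proteasome inhibitors.

She should split MLN7243-treated and DMSO samples between flow and GFP blots, comparing each fusion's fluorescence gained per protein gained with a known ubiquitination-dependent, destabilized GFP. I recommend ordering NEDD8 with the spacer and ranking all three by blot, including any that look unresponsive.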